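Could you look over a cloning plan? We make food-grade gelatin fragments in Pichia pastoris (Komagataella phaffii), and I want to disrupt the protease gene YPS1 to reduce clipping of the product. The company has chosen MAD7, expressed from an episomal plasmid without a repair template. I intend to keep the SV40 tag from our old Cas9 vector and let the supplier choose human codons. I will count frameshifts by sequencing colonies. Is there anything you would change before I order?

I would change both the tag and the way you order the gene. With SV40, human-codon MAD7 usually edits very few K. phaffii colonies, however well your Cas9 performed. End the protein with the host's Set7 nuclear localization signal instead. Then specify the exact DNA sequence of a version already validated with Set7, because a fresh human optimization might edit most colonies or only a fifth. If none is available, build several versions with Set7. This advice rests mainly on one locus, so test the pairing on GUT1, scoring poor glycerol growth, before tackling YPS1.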